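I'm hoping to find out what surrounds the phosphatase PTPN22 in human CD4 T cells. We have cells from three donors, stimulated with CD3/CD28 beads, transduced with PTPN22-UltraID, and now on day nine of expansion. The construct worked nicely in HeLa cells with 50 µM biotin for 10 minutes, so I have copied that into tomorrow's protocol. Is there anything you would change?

Yes, raise the biotin to 500 µM and leave it on for 16 hours at 37°C. A fusion that performs well in HeLa can give a blank blot when expanded donor T cells get that same brief, low dose. If you later need snapshots after stimulation, try roughly 2 hours. Stay with your regular biotin-containing medium, as starving T cells of biotin can trigger inflammatory responses. These numbers are provisional, so first blot a small aliquot beside one without the supplement, and confirm that the cells remain healthy.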